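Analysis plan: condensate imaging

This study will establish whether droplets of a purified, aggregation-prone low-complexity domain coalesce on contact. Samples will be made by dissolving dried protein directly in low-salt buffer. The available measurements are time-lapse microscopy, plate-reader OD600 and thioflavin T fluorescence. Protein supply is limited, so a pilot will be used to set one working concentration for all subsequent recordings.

The working concentration will be chosen by the fraction of contacts that merge, together with droplet diameter. Neither maximum protein nor maximum OD600 will be a criterion, because excess protein can arrest such domains as tiny, nonfusing droplets that scatter weakly.

We will test a twofold series rising from the lowest droplet-forming concentration, anticipating a narrow optimum toward the low end. Final pH will be equalized to offset residual acid in the powder, and imaging will begin at a fixed time after dissolution.

Low OD600 will not be interpreted as proximity to saturation. Any concentrated sample that appears clear or stalled will be diluted twofold in matching buffer and followed for several minutes. Larger droplets or increased turbidity will direct the search downward. Failure to fuse will not by itself be scored as aggregation; that judgment will also draw on the dilution response and thioflavin T signal. Only recordings within the thioflavin T lag phase will be analyzed.

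Because support for this behavior is sparse, the pilot will be repeated after any change in salt, pH, construct or preparation.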